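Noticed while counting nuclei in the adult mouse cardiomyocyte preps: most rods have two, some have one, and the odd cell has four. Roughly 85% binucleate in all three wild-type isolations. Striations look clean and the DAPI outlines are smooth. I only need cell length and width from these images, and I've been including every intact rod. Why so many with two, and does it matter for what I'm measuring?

That is normal. Adult mouse ventricular myocytes are typically about 80 to 90% binucleate, with most of the rest mononucleate and a few carrying three or four nuclei. During roughly the first two weeks after birth, most of them copy their DNA and divide the nucleus one last time without completing cell division. After that, the heart grows mainly by enlarging those cells. With 85% in all three isolations, clean striations and smooth nuclei, your preps look as they should.

It doesn't change what you're measuring, and including every intact rod is right. Binucleate cells tend to be larger than mononucleate ones, and those with four nuclei larger still, but they all belong to the population you want to describe. Nuclear number would only matter if you later compared against a genotype or treatment that shifted the proportions, because mean size could then move with the mix. Since you're already counting nuclei, you can note the number beside each measurement and compare binucleate cells alone if that ever comes up.

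For the measurements themselves, keep to these habits:

1. Take length along the long axis and define width the same way throughout. Area divided by length is a useful mean width for cells with stepped outlines.
2. Check that any unusually long or wide rod with four nuclei is one cell, looking for a seam or disc that would reveal an undissociated pair.
3. Leave out hypercontracted cells, which read short and wide. Sarcomere spacing of about 1.7 to 1.9 µm is a quick check that a rod is relaxed.
4. Aim for about 50 to 100 cells per heart and summarize by animal, so your n is three.

Rods around 100 to 150 µm long and 20 to 30 µm wide would be in the expected range. There is nothing to repeat, so you can carry on with these images.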